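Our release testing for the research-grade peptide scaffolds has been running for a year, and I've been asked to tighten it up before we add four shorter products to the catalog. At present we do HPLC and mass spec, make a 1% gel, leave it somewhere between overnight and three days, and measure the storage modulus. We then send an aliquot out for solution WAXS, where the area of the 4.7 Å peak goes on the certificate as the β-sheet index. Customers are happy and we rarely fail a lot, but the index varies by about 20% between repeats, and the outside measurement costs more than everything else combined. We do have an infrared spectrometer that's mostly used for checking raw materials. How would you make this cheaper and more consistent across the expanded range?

I'd replace routine WAXS with infrared and standardize gel age, a likely source of your scatter.

1. Fix concentration by net peptide content, along with pH, salt and temperature, and test at 24 ± 2 hours once you've confirmed the modulus has plateaued.
2. Measure triplicate gels in D₂O, reporting the band near 1620 cm⁻¹ as a fraction of amide I area. This ratio largely cancels loading differences. Subtract any trifluoroacetate band at 1673 cm⁻¹.
3. Compare both methods on about ten lots of existing products, including poor gels, then set new limits and notify customers. Run a reference lot each session.
4. Qualify each shorter product separately, since it may need more time or a higher concentration. Use infrared and one-off electron microscopy, because shorter peptides can form differently packed β-sheet fibrils with no 4.7 Å peak, so your old index could fail good lots.

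Keep HPLC, mass spec and rheology, reserving WAXS for checking packing in new products and investigations.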